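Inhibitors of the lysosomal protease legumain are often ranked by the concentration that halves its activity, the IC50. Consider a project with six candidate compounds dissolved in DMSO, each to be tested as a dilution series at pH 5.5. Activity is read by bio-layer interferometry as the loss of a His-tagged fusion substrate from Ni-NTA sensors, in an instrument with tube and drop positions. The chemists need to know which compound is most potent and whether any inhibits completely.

An inhibition curve requires that zero activity give zero slope. In a 250 µL tube at this pH, tagged substrate leaches away, so even complete inhibition looks partial and the apparent halfway concentration shifts upward. In a 4 µL drop, net leaching essentially ceases.

After a buffer baseline, load each sensor to the same saturating level and wash for 60 seconds in a tube, ignoring the moderate decline. Wash for 30 seconds in a fresh drop containing the reaction's DMSO concentration, and expect the trace to level. Replace it with 4 µL of enzyme plus compound, using an enzyme concentration in the proportional range.

Take v = −Δsignal/Δtime over the linear portion, about 2 to 10 seconds. Fractional activity is (v − b)/(v₀ − b), where v₀ is the uninhibited rate and b is the blank rate in a drop, never the tube drift. Fit this against concentration to obtain each IC50 and plateau.

Drop stability has had little testing, so verify that buffer and inactive enzyme read nearly flat. If they keep falling, change the capture chemistry. Keep drops under about five minutes.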